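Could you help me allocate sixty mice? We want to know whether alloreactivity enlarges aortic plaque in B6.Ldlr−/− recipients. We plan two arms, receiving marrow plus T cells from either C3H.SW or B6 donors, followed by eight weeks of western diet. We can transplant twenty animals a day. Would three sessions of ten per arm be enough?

Before counting mice, notice that your arms differ in ancestry as well as compatibility. When two things change together, replication only measures their combined effect more precisely.

Here each donor contributes its own plaque-forming macrophages. With BALB/b donors, plaques can be smaller than with B6 donors although the mismatched T cells aggravate them, probably because resistance travels with the marrow. Laboratories disagree on this, and your pairing needs its own check, but thirty per arm could give you a confident answer with the wrong sign.

Divide the mice into four groups of fifteen, giving each donor's marrow with and without its T cells, and put five from every group in each session. Confirm those numbers against pilot variability. The marrow-only groups will gauge any donor effect. Your main test is C3H.SW with versus without T cells, while the B6 pair only checks whether T cells enlarge plaque without a mismatch.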